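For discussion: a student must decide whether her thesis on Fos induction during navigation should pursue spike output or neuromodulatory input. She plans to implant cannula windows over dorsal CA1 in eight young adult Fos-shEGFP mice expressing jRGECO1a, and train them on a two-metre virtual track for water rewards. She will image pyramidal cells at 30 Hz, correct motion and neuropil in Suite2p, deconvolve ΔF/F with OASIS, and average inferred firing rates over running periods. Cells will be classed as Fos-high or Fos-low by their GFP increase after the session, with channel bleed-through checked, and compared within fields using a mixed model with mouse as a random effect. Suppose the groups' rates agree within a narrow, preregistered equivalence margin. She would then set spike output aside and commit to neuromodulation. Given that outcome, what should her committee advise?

Before interpreting equal rates, we need to trace how fluorescence becomes a firing estimate. OASIS treats a trace as a sum of similar transients, each scaling linearly with spike number. That works best when spikes are well separated, individually detectable, and produce comparable signals across cells. CA1 pyramidal cells fit this poorly. They mix isolated spikes with rapid bursts and plateau potentials, while jRGECO1a responds nonlinearly and misses many single spikes in vivo. A whole burst can fit within one 33 millisecond frame.

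If those errors were shared equally, comparing groups might still work. Here, though, we sort cells by Fos, whose induction depends on calcium and may track bursting. The groups could therefore differ precisely in how much fluorescence each spike produces. Fos-high cells might fire many additional isolated spikes that go undetected, or sustained firing might raise their baseline and shrink ΔF/F. Different spike outputs could then yield matching inferred rates. A narrow equivalence margin tells us the estimates agree, but cannot show that they share a scale.

Several other concerns are reasonably covered. Bleed-through is checked, motion and neuropil are corrected, and comparisons within fields limit differences in optics and behaviour. The short-lived GFP, measured as an increase, reduces confusion from earlier induction. Averaging only during running does omit firing at rewards and rest, which narrows the claim, but including those periods would leave the measurement problem intact. We also have no positive evidence for neuromodulation, since synaptic calcium entry could drive Fos too.

The committee should advise her not to set spike output aside on this result. I am fairly confident that false equivalence is a serious risk, although its size is unknown. Before committing, she should make one addition: record juxtacellularly from imaged Fos-high and Fos-low cells during the task, comparing actual spikes and bursts with the inferred rates. If the calibration matches and electrical output remains equivalent, neuromodulation becomes a much safer thesis direction.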